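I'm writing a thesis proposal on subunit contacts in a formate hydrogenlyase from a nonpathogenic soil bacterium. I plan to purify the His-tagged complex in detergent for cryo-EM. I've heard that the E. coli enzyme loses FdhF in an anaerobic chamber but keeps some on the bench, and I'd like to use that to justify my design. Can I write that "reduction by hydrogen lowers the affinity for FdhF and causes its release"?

Not as a fact. Write that weaker binding by the reduced complex is the probable cause. It is the best explanation, but moving into a chamber changes other handling too, and oxidative modification in air could be holding the subunit on artificially.

The effect itself needs no qualification. Tagged, detergent-extracted E. coli complex loses essentially all FdhF when purified anaerobically under 3–4% hydrogen, although its hydrogen uptake is high. In air it keeps FdhF at partial occupancy, with roughly 20-fold lower uptake, an impaired [NiFe] site and more loss of membrane subunits. That applies in Tris, NaCl, DTT and the detergent LMNG. For your organism, present it as an expectation and propose this pilot:

1. Split a single harvest between air and the chamber. Keep the chamber below 1 ppm oxygen, with degassed buffers equilibrated inside for over 24 hours.
2. Match lysis, elapsed time and temperature, so that these do not confound the comparison.
3. Isolate membranes in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. Extract for an hour with 0.5% LMNG, and use 0.005% thereafter.
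4. Run nickel affinity and gel filtration identically on both portions, keeping the peak that includes the membrane subunits.
5. Look for co-elution of the formate dehydrogenase, which is about 80 kDa in E. coli, and verify the band by mass spectrometry.
6. Compare the ratio of that band to the tagged subunit, and measure uptake separately. A highly active hydrogenase can lack the dehydrogenase altogether.

If you would like to try hydrogen-free nitrogen, add it as a third portion and measure retention before relying on it.

In the proposal, state the E. coli loss outright and put "most likely" before the reduction mechanism. Make air your default for the contacts, subject to the pilot, report them as air-exposed, and reserve anaerobic material for activity and active-site work.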